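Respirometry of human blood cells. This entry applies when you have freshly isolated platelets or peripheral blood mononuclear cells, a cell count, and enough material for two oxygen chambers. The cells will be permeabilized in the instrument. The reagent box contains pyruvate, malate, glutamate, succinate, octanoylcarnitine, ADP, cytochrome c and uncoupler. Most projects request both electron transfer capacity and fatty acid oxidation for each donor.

Keep octanoylcarnitine out of the capacity measurement, and assess fatty acid oxidation alongside it.

1. In chamber A, supply pyruvate, malate, ADP, glutamate and succinate, then titrate uncoupler to peak flux. Adding 0.5 mM octanoylcarnitine here can reduce respiration and understate capacity. Only representative traces support this, so check it against vehicle in a pilot.
2. Leave chamber B coupled, and give ADP and 0.1 mM malate to establish background respiration.
3. Add octanoylcarnitine to B, followed by cytochrome c. Subtract the background from this rate, because malate supports some respiration itself.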